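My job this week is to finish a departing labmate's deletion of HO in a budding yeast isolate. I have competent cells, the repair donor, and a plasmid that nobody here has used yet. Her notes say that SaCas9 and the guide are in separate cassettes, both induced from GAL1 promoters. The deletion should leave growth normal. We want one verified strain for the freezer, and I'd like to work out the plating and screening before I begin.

I'll open the map first and count the GAL1 promoters, because that decides how I pick. If there were just one, uneven colony sizes would not tell me which to choose. If her notes are right and there are two, they can recombine, and I should go for the small colonies.

That feels backward for a harmless deletion. However, recombination probably cuts out some of the editing machinery and spares the marker, letting unedited cells race ahead. Cells with the whole plasmid have to express the nuclease and repair the break. Taking the healthiest-looking colonies would fill my screen with failures.

I'll spread a couple of dilutions on selective galactose so that I have a plate where size isn't set by crowding. Then I'll allow four to five days at 30°C for the slow colonies to become pickable. If big colonies appear on my no-donor control, I won't write off the guide, since recombined plasmids could explain them.

Next I'll restreak ten small, well-spaced colonies, recording their sizes first. I don't know how wide the editing gap is for this vector, so I'll also take four large ones as a check. All of them get PCR with primers lying outside the donor arms, and only clean deletion bands go for sequencing. A small colony is still just a candidate.

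The edited share of my ten small colonies gives me p. Should I need another round, n = ln(0.05)/ln(1 − p), rounded up, gives me a 95% chance of at least one positive. For p = 0.3, I would screen nine.

Last, I'll cure the plasmid and grow the clone beside the parent. The slowness should disappear. If it stays, I'll look for a petite mutation or an unexpected cost of the edit before freezing anything.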